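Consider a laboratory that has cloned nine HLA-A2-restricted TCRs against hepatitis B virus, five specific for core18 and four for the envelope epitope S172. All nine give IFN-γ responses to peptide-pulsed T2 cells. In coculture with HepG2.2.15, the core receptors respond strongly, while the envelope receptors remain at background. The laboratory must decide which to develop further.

Such results arise because pulsing bypasses processing, whereas an antigen-positive line may display too little of one epitope for a modestly avid TCR. Cell background may also contribute. S172 receptors can miss HepG2.2.15 yet recognize other targets, although the evidence is narrow and the cause unsettled.

Keep all four, and screen on targets differing in both antigen level and background. Run HepG2.2.15 beside high-envelope HepG2-SML and S-transfected, HLA-A2-expressing HeLa, with antigen-negative counterparts, measuring IFN-γ and killing. Reject a nonresponder only where another S172 receptor responds specifically. Core responses cannot provide that assurance.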